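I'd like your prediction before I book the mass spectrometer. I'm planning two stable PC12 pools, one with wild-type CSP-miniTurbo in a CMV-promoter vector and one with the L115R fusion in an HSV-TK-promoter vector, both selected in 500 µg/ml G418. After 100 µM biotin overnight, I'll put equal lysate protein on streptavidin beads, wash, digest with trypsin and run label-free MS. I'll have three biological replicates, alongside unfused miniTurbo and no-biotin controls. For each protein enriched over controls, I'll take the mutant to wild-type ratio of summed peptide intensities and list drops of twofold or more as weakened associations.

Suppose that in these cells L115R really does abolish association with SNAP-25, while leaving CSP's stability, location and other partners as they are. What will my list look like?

Your ratio depends on how much ligase each pool contains as well as on what the fusion sits near, and your two constructs use different promoters. CMV is usually much stronger than HSV-TK, roughly several-fold to tenfold or more. Even with identical protein stability, you should expect considerably less L115R fusion. Selecting both in the same G418 concentration won't equalize them, because survival only requires enough of the resistance protein.

A roughly twofold fall in labelling is all it takes to put an unchanged partner on your list, and the promoter gap probably exceeds that. Overnight labelling could compress the difference for targets that approach saturation, but you can't count on that across the partners. Equal lysate input matches total protein, and your controls establish which proteins are labelled above background, so neither corrects for bait abundance. Global normalization of the MS data may not rescue it either, since endogenous carboxylases and bead background don't scale with the ligase.

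I expect a long list containing many, perhaps most, of CSP's neighbours, along with CSP itself. SNAP-25 should be on it, probably with a larger drop or no detection in the mutant, but it will be surrounded by false weakened associations, and other weakly detected partners may vanish too. Before booking, rebuild both fusions with the same promoter and choose pools with matched fusion levels and similar overall biotinylation on blots. Then use recovered bait, measured by miniTurbo peptides, or the bulk of enriched partners to correct small residual differences. With matched pools, most partners should sit near a ratio of one and SNAP-25 should stand out.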